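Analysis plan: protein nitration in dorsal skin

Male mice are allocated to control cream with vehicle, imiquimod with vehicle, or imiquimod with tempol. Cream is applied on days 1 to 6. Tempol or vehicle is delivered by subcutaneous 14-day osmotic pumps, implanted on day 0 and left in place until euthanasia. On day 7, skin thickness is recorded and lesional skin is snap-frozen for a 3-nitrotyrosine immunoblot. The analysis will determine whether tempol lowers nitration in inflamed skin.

Collection time needs special handling when tempol is given as a daily injection. The nitrotyrosine signal then falls shortly after dosing and recovers by the next day, so skin must be taken about 30 minutes after a dose. In this design, the pumps are still delivering at euthanasia. There is no drug-free interval before collection, and the scheduled day 7 samples will be analyzed as usual.

Skin will be homogenized in 2% SDS buffer with protease inhibitors, and about 50 µg of protein will be loaded per lane. Every gel will carry all three groups. Because many proteins are nitrated, the outcome will be whole-lane intensity divided by GAPDH intensity, with one value per mouse.

We will first confirm that imiquimod with vehicle gives a higher signal than control cream. We will then report the ratio of tempol to vehicle among imiquimod-treated mice, with a 95% confidence interval. A reduction will be interpreted as semiquantitative evidence of less nitration during infusion, without attributing it to a particular nitrating agent.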